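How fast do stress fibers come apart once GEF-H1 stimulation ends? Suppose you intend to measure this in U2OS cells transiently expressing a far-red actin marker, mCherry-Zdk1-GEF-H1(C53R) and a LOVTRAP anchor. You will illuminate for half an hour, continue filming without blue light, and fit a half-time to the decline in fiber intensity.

**Likely problem.** A fit to all cells can make disassembly look slow or incomplete. Released GEF-H1 often fails to rebind mitochondria, so some cells go on receiving the signal to build fibers.

**Diagnosis.** Look at the cargo before the actin. Using epifluorescence, track cytosolic mCherry clear of the nucleus and dense mitochondria, from before illumination through about 30 minutes of darkness. Recovery means that it heads back toward baseline while mitochondrial fluorescence reappears. Without that, lasting fibers say nothing about disassembly.

**Setup.** Choose NTOM20-CCL-moxBFP-CCL-LOV2 for new work, and still budget for losing roughly half the cells after an exposure this long. Poor recapture and aggregation with plain TOM20-LOV2 have been noticed but not systematically measured. If you already use it, pilot your exposure alongside a brief pulse releasing a similar amount, and keep it if recapture is complete. If only the long exposure fails, try shortening it.

**Action.** Fit half-times only in recovering cells, show each cargo decline beside its fiber decline, and state how many cells were rejected.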